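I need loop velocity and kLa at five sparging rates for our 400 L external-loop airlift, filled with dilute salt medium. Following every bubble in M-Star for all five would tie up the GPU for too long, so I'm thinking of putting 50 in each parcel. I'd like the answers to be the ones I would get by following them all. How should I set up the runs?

I'll change the third-law coupling exponent to 1 and hold parcels at 50. Left alone, M-Star scales their force by √50, about seven, which would roughly halve my velocity while nudging kLa up only slightly. Checking kLa alone would never alert me.

For a later plant model, I can fall back to 0.9 if 1 is unstable, accepting that some circulation may stay missing. Which setting is truest to life is a matter for rig measurements. First I'll run one sparging rate with individual bubbles and compare velocity and kLa separately, then launch the rest.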